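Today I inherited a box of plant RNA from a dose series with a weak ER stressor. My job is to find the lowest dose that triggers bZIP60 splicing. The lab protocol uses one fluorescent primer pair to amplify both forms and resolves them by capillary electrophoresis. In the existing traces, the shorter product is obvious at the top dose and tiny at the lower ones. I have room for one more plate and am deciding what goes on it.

Genomic DNA goes on the plate first, in replicate, matched approximately to the samples' unspliced input and amplified and run identically. It has never been spliced, so any short peak it gives is background that I must subtract. PCR can make that peak from unspliced bZIP60, probably at the double hairpin. Counting it would barely affect a strong response, but could make every low dose look active. Water wells would miss it entirely.

I also need template dilutions, because the cycling that reveals the short product may saturate the long one and inflate a percentage. In case it does, I will process in vitro transcribed spliced RNA at roughly 1 to 1,000 copies and fit the linear range. My result will be interpolated copies times the cDNA dilution factor, divided by micrograms of RNA, minus the genomic background on that scale.

A DTT sample should be clearly positive, and IRE1 double mutant cDNA, if we have any, should correct to about zero. My cutoff is the background mean plus three standard deviations. Doses below it have no detectable splicing, although weaker activity remains possible.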